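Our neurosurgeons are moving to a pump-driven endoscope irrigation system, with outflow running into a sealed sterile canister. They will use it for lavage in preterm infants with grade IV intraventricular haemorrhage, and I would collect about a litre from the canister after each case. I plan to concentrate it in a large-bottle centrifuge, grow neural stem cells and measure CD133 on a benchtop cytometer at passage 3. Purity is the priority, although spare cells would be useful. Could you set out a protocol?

Harvesting the canister is the natural approach, but it blends your best material with a litre of poorer fluid. In grade IV lavage operations, CSF taken before irrigation gives cultures about two thirds CD133-positive at passage 3, against about a quarter for the lavage. A blend would probably fall below the first figure, and a pump gives you no reason to collect differently.

1. Before the case, ask the surgeon to aspirate the first bloody CSF into a labelled 50 mL syringe, with the pump off and before any irrigation fluid, including a line flush, enters the ventricle. This step matters most.

2. Centrifuge the syringe contents alone at 370 × g for 10 minutes.

3. Resuspend in DMEM/F12 supplemented with 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF and 10 ng/mL LIF. Plate on Matrigel or poly-L-ornithine/laminin.

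4. Give fresh medium at 24–48 hours. Seed later passages at 12,000 cells/cm², allowing about four days per doubling.

5. Measure CD133 at passage 3. Expect no CD45, and SOX2 and nestin in most cells. Consider magnetic CD133 sorting if you need a purer population.

6. For spare cells, test the canister, since it isn't settled which fluid supplies more stem-like cells overall. For your first few donors, plate syringe and canister cells in separate vessels at equal densities of live nucleated cells.

7. Compare the CD133-positive percentage and total at passage 3. The total is the live cell count multiplied by the positive fraction, divided by the share of the original sample plated and by the share carried forward at each split.

8. If the canister supplies many, maintain it as a separate culture, try sorting it if necessary, and confirm SOX2, nestin and differentiation before use. If it supplies few, stop processing it and grow only the syringe.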